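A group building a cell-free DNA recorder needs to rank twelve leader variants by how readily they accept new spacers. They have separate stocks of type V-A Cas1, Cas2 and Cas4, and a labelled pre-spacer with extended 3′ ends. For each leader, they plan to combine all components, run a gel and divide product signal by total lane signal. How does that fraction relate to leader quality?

Product requires trimming and then joining, so approximately, yield = fraction suitably trimmed × fraction of those integrated. Only the second factor reports on the leader. Separately purified Cas1 can inhibit Cas4, driving the first factor towards zero and making every leader look inactive.

Trimming must therefore precede Cas1. Expose one pre-spacer batch to about 5 µM Cas4 alone, with DTT, for 30 minutes at 18 °C. Verify that shortened DNA remains, divide it among the leaders, then add Cas1 and Cas2. Evidence covers just one system, so check both orders on the natural leader first.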